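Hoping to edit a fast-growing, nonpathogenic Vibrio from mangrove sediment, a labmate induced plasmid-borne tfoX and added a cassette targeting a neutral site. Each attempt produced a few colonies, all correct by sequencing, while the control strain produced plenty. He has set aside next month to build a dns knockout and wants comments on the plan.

Try an inducible tfoX-qstR plasmid before building the knockout. DNA uptake requires QstR alongside TfoX, and preserving donor DNA will not correct a shortage of it. Compare the pair with tfoX alone and empty vector in both strains, using equal donor and scoring resistant colonies per viable cell. Rare, genuine transformants make his isolate promising, whereas efficient or wholly negative strains are poorer prospects. A 100-fold gain is possible, but the evidence is slim and includes no comparison with dns deletion, so let replicated counts decide how he spends the month.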